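Can an experimenter take away just one thing? Mutations that prevent HIV integrase from gripping viral RNA also prevent it from gripping the host protein INI1, because both use the same surface. Blaming RNA alone for the malformed particles goes beyond the evidence.

In a simulated neural network, shuffling the connection strengths is meant to erase only what was learned. It probably also destabilises firing, so the collapse in performance exaggerates the value of learned wiring. The mechanisms differ, but each intervention has a second effect that is booked to the first.

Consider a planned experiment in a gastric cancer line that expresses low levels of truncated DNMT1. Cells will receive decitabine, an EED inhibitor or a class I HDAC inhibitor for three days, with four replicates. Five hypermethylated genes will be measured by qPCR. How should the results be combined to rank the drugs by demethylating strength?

The design treats a damaged protein as deficient in a single respect, although whatever else relies on that protein may suffer too. Methylation corresponds to integrase's RNA binding, and DNMT1's recruitment of histone-modifying repressors to the forgotten INI1 contact. If recruitment is poor, an expression score will award demethylating strength to drugs that have none.

In colorectal cells with scarce, truncated DNMT1, methylation persists without secure silencing. EZH2, EED or class I HDAC inhibitors alone can raise a methylated reporter about tenfold or more, probably because scaffolding is lost. Gastric cells need their own test. Add the parental line, express each response relative to that line's vehicle, and split every sample for RNA and DNA. Stronger induction in the mutant with unchanged methylation would indicate priming. Report expression separately, and rank the drugs by methylation loss measured by bisulfite sequencing.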